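Does looking intact mean being able to work? Bacterial genes with variable repeats are often scored as active whenever the reading frame is preserved. Yet one extra amino acid can, for unknown reasons, leave the enzyme without detectable activity.

Similarly, drug-treated Leishmania parasites may remain fluorescent and keep out a death stain, although their cultures mostly never recover during follow-up. Retaining protein and a sealed membrane is easier than dividing. Both tests mistake a prerequisite for the outcome.

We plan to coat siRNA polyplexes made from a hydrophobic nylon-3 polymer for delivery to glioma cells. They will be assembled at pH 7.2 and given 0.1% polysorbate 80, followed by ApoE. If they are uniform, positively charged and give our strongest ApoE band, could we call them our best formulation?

The band, like an open reading frame or sealed membrane, can persist when a subsequent step fails. That step is now cell entry, so the ranking could crown an inactive preparation.

Indeed, the polysorbate precoat used for solid nanoparticles increases ApoE binding on these polyplexes while nearly abolishing uptake, possibly through breakup in medium. Measurements in buffer give no warning.

1. Leave out polysorbate, and incubate polyplexes directly with 12.5 µg/mL ApoE for one hour.
2. Quench surface fluorescence with trypan blue before cytometry, including uncoated polyplexes and free siRNA.
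3. Rank by uptake and knockdown. Expect roughly 70% more uptake from direct coating here, but little gain with polyethyleneimine.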